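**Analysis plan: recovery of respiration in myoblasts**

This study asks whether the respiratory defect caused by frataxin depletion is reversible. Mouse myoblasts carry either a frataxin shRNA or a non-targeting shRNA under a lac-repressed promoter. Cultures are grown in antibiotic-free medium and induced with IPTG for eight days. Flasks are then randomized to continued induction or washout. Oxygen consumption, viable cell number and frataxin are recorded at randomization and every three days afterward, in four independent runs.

The usual analysis compares washout with continued induction in each line and tests the hairpin × washout interaction. We will use it here.

That test can mislead when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient cells. Withdrawal then removes a stressor as it releases the knockdown, and attributing recovery requires near-normal expression of an shRNA-resistant transgene under continued drug. Reports of that sensitivity are limited and inconsistent, so doxycycline users should check it in an independently depleted model. Our inducer is IPTG, which is not a translation inhibitor, so we need no transgene arm for this purpose.

We will model oxygen consumption per viable cell with hairpin, washout, day and their interactions as fixed effects, and run and flask as random effects. The primary estimate is the final-day washout effect in knockdown cells minus that in non-targeting cells, with a 95% confidence interval. Frataxin will be plotted alongside. Improved respiration as frataxin returns will be reported as reversal of the defect.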